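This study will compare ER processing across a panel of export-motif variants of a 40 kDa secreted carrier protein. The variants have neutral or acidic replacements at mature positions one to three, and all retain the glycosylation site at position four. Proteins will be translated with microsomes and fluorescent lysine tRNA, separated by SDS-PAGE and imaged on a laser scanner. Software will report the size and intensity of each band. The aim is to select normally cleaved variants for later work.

Scoring only the wild-type position as mature could reject correctly cleaved variants. Acidic residues ahead of an intact sequon can prevent glycosylation, putting the product 2–3 kDa below wild type, which can be glycosylated despite its working export motif. We will therefore assign bands before automated scoring.

1. We will make acceptor asparagine-to-glutamine versions of wild type and each variant, plus a glycan-free, cleavage-blocked standard.
2. We will run matched constructs in adjacent lanes on long gels, with and without proteinase K, and score only protected bands.
3. A variant running below wild type, level with both its glutamine partner and the glycan-free wild type, will count as cleaved but unglycosylated. One above its partner will count as glycosylated.
4. If the glutamine versions differ, the uncleaved standard will help separate signal retention from charge effects.
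5. Endo H should lower glycosylated products and leave unglycosylated ones unmoved.

Outcomes vary among acidic mutants and laboratories, so every variant will be checked individually. Any that lose the glycan will subsequently be compared with the intact motif in a shared glycan-free background.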